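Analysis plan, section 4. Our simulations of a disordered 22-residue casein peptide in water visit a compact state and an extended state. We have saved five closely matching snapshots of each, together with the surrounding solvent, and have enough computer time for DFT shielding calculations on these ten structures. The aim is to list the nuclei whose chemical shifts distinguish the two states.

Five snapshots sample only five frozen water arrangements, whose scatter could hide most conformational differences. We will therefore delete the waters and use continuum solvent alone. Amide proton shifts will be too low, but a shared offset cancels between states, whereas scatter remains. Cheap empirical predictors, which can discriminate at least as well, will run first. We will screen every atom type, flagging mean differences above 3.29 pooled standard deviations. Because results vary between laboratories, we will repeat several residues with waters retained and compare the scatter.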